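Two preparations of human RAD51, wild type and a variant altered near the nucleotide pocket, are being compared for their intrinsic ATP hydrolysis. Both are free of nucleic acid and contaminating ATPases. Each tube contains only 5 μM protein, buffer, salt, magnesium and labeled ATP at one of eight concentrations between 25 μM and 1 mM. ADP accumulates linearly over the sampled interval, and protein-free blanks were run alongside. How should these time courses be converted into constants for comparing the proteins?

These tubes contain no DNA, so there is no DNA-to-protein ratio to optimize. That ratio matters in ssDNA-stimulated assays, where RAD51 activity peaks around 3 nucleotides per protomer and excess DNA can conceal an almost twofold turnover defect. There, one titrates DNA, comparing peak heights for turnover and peak positions for signs of impaired binding. Intrinsic hydrolysis needs only the usual treatment.

Let ATP bind a site with rate constant k1, leave with k−1, and turn over with kcat. At steady state, formation and loss of the complex balance:

k1[free sites][ATP] = (k−1 + kcat)[occupied sites].

Defining Km = (k−1 + kcat)/k1 makes the occupied fraction [ATP]/(Km + [ATP]). Multiplying by kcat and the total protomer concentration gives

v = kcat[E][ATP]/(Km + [ATP]).

Subtract the blank slope from each ADP slope, then fit this equation with [E] = 5 μM, taking free ATP as approximately the amount added. Compare the fitted constants and their uncertainties directly, and label them as apparent values for DNA-independent hydrolysis.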